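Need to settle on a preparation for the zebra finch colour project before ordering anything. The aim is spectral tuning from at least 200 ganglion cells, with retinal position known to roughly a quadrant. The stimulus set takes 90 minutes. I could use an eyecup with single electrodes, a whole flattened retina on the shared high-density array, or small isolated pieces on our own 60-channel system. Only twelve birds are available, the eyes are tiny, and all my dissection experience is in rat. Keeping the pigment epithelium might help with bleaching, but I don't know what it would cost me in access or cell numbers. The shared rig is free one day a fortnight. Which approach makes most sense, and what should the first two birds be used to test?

I would use small isolated pieces on your own 60-channel system. Cutting them from known places gives you the quadrant, each bird gives you several attempts, and you can record whenever you like. After two pilots you need 20 good cells per bird, which is realistic from two or three pieces. Single electrodes would give only a few cells a day, and flattening a whole finch retina is a hard first dissection.

Dark-adapt for an hour, mark the dorsal eye before enucleation, and dissect under infrared, using the pecten as your landmark. Cut rounded pieces about 2 mm across from areas that have not folded, and sketch their orientation instead of notching them. In chick, corners and small injuries tend to start spreading depression, a wave that can silence the whole piece. Finch may be the same, so watch for an advancing milky front in the pilots. Mount the pieces ganglion side down, perfusing with carbogenated Ames at 4 to 6 ml/min and about 35 °C. Keep spares gassed in the dark at room temperature.

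Keep the pigment epithelium where it stays attached. It supports pigment regeneration and costs no electrode access, although it may slow oxygen delivery. It is nearly opaque, so you must stimulate from below through the array. That is also the natural direction through the oil droplets, which matters for tuning. Check that your optics pass light down to about 360 nm, because finches have UV cones.

Practise on spare chick or quail eyes first, since the stiff sclera and clinging vitreous will feel unlike rat. Then use the pilots as follows:

- With the first bird, compare pieces with and without epithelium from matching regions, counting sorted, light-responsive cells and checking for UV responses.
- With the second, run the better preparation for the full 90 minutes, interleaving wavelengths and repeating a reference flash every five minutes. Test a stored piece too. I would want at least ten cells per piece, with reference responses holding within about 20%.

If responses are stable but the yield is low, move the pieces to the high-density array, which will need the epithelium removed if its chip is opaque. Book a slot now as insurance.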